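A student of protein aggregation would reasonably take the bottom layer of a sucrose gradient to be fibrils. Yet dense, non-fibrous clusters of synuclein can settle there too, exaggerating the fibril yield. A preliminary spin without sucrose pellets the fibrils and leaves these clusters behind.

RNA sequencing offers a counterpart. In tissue infected with the virus LCMV, fragments that probably come from viral messages overlap the length of antiviral silencing RNAs, and are recognised by an extra initial G. In each case, one measurement lumps together species that another distinguishes.

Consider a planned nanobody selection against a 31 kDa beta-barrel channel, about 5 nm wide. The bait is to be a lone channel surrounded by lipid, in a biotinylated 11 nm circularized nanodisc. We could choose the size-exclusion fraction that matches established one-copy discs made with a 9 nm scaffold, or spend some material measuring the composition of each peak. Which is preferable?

The first option treats arrival at the same place as proof of the same contents. Elution volume serves here as gradient depth and read length did above, and the unexpected occupant is a disc with two channels. We would select against crowded, lipid-poor pairs while believing them to be lone channels.

In this system, two-copy 11 nm discs elute later than their one-copy counterparts and overlap one-copy 9 nm discs. The closed belt probably forces the second barrel to take the place of lipid, giving a compact oval particle.

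Choose the second option. Keep the peaks apart, measure channel and scaffold on gels calibrated with each protein, and multiply their molar ratio by two. Confirm the count in cryo-EM class averages, expecting the desired bait in the earlier peak.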